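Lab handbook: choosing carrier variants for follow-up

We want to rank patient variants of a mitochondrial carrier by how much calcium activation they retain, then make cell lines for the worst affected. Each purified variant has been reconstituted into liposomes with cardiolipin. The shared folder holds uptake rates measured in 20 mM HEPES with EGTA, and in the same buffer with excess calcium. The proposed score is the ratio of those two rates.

The EGTA buffer leaves these anionic membranes without divalent cations. That alone can stop uptake, so the ratios may score membrane rescue.

1. Reconstitute with 5 mM EGTA and about 3 mM MgCl₂, so vesicles form with counter-charges.
2. Remeasure with about 1.5 mM free Mg²⁺ in both conditions and all washes, so only calcium varies.
3. Include a construct lacking the calcium sensor, because a similar response there cannot come from that sensor.
4. Rank variants only if the wild type still responds and this control does not. Otherwise the score cannot be read as sensor function.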